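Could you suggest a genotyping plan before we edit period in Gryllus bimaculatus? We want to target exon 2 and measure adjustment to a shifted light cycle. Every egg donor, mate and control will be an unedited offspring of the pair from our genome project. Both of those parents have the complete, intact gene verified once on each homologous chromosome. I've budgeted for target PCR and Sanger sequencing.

Your budget covers what you need. Extra testing matters in unverified stock, where a deletion like the period null found in one cricket colony could hide behind a normal read from the other chromosome. Both your parents have two verified intact copies, so neither has such a deletion to pass on.

Amplify exon 2 from leg DNA alongside your usual PCR controls, sequence it, and confirm that the guide matches. Then collect eggs, inject, and follow the edits by routine target-site genotyping.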